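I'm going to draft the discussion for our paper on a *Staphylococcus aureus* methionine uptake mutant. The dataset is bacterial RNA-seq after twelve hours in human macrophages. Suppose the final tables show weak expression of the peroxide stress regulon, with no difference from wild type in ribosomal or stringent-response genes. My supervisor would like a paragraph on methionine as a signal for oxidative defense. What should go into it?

That paragraph would assume our mutant can still turn on other genes at twelve hours. Losing an amino acid transporter can leave *S. aureus* broadly unresponsive in macrophages, even with those two reference gene sets looking normal. I don't know whether losing methionine uptake does this, and the tables won't tell me.

I'll ask for an unrelated inducible fluorescent reporter in mutant and parent, tried first in culture. We should then add inducer or vehicle to separate infected wells at one hour and twelve hours, stain all the bacteria, and compare the fractions that light up at each time. The twelve-hour wells matter most, since my claim concerns that moment.

If both strains respond then, I can discuss specific regulation or differences in local environment. If only the mutant goes from responsive to dark, I'll describe a general induction defect. A failed parent or a mutant that never responds means sorting out the assay.

For today's draft, I'll write only that the peroxide stress regulon had reduced expression in the mutant.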